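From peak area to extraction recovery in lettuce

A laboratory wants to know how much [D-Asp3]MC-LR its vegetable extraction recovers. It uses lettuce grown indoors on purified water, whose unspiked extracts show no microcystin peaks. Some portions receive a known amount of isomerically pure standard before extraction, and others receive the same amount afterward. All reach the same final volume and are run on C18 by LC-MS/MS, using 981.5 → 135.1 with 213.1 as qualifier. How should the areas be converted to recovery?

Begin with what contributes to a peak. In the linear range, its area is A = k × m × (C + I), where k is the instrument response, m is the matrix factor, C is the analyte concentration and I is the concentration of coeluting isomers, assumed to respond equally.

The term I matters in naturally contaminated material dominated by MC-LR. Isomers lacking an Adda backbone methyl can then share the retention time and both monitored fragments, adding a relative error of I/C. That case calls for 539.3 and 375.2. This lettuce contains no detectable microcystins and receives only a pure standard, so I is zero. The usual 135.1 area measures the analyte, and the derivation proceeds normally.

1. Let C₀ be the final concentration if all the added standard reached the vial. A portion spiked after extraction suffers no extraction loss, so A(after) = k × m × C₀.
2. Let R be the fraction surviving extraction. A portion spiked beforehand gives A(before) = k × m × R × C₀.
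3. Divide these expressions. The response and matrix factor cancel, leaving R = A(before) ÷ A(after). Multiply by 100 for percentage recovery.
4. Inject a solvent standard at C₀, for which A(solvent) = k × C₀. It follows that m = A(after) ÷ A(solvent), with values below one indicating suppression.
5. Obtain the overall process efficiency as R × m, which equals A(before) ÷ A(solvent).

To apply these equations, prepare replicate portions at low, middle and high levels within the linear range. Keep lettuce mass and final solvent composition constant, and interleave the injections so that drift does not favor one group. Confirm retention time and the 213.1/135.1 ratio in the ordinary way. Then report the mean recovery and its spread at each level, using the existing transitions.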